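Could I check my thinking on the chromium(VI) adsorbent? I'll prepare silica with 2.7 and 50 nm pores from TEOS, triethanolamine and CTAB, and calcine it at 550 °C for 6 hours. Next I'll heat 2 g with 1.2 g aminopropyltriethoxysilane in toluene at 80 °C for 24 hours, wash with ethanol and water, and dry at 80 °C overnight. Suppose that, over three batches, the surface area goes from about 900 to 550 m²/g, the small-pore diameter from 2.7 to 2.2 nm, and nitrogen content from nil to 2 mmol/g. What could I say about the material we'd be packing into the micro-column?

Let's first see whether there is enough silane. Your 1.2 g is 5.4 mmol, or 2.7 mmol per gram of starting silica. Allowing roughly 110 mg per mmol of grafted residue, 2 mmol/g of product means about 2.6 mmol per gram of silica. That requires nearly complete uptake, which is high but feasible, and corresponds to about 1.7 groups per nm², within monolayer coverage. Calcination removes the CTAB and triethanolamine, as the nil starting nitrogen confirms, so they cannot explain the gain.

Could the lost area mean plugged pores? Added mass alone would lower 900 m²/g to roughly 700, and narrowing cylindrical pores from 2.7 to 2.2 nm takes that to roughly 570. This is close to your 550, leaving little to attribute to blockage or collapse. The remaining opening is also several times the width of a hydrogen chromate ion, roughly 0.5 nm.

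You can say that you have reproducibly made aminopropyl-functionalised silica, with groups lining the small pores and the porosity largely still accessible. Once protonated in acid, it should act as an anion exchanger for chromium(VI). The nitrogen sets a ceiling of roughly 100 mg Cr/g at one ion per amine, with working capacity lower and best measured by breakthrough in your sample matrix.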